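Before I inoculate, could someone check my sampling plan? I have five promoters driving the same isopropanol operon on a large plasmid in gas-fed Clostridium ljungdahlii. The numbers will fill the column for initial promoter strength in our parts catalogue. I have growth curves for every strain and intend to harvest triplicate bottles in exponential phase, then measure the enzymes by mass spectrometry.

Keep your exponential harvest. Timing becomes a problem when early enzyme levels are used to pick a strain that must produce after growth, because plasmid expression can wane despite antibiotic and change the ranking. That calls for an early stationary sample. Your catalogue records initial promoter strength, which a later decline would not alter. Use your curves to sample all five at a comparable point in growth, with matched antibiotic, pH and gas supply. Quantify against peptide standards, report nanograms per microgram of soluble protein, and record the growth phase beside each entry.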